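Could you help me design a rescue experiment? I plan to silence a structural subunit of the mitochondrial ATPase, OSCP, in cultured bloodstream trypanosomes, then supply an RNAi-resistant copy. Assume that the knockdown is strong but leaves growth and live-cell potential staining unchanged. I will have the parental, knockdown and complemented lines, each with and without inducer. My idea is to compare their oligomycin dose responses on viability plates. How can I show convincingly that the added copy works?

You need a large defect to rescue, and oligomycin will give you only about a twofold drop in IC50. Partial recovery would be hard to tell from scatter. Make carboxyatractyloside your main probe. It inhibits the mitochondrial ADP/ATP carrier, and strong OSCP knockdown lowers its IC50 tenfold or more.

Induce for four days, then seed all six cultures at 500 cells per well in 200 µl. Titrate from 0.98 to 4000 µM, with drug-free wells for each culture. At 72 hours, add 20 µl of 125 µg/ml resazurin, and read fluorescence a day later. Divide each line's uninduced IC50 by its induced IC50, using the parental pair to judge background. A working copy should bring the induced IC50 back toward the parental value.

The knockdown also removes about half the carrier, so recovered drug tolerance could reflect replenished carrier as well as rebuilt ATPase. Blot for the carrier, and examine FoF1 monomers, dimers and free F1 on blue native immunoblots. Call it a rescue when both the IC50 and the assembled complexes recover.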